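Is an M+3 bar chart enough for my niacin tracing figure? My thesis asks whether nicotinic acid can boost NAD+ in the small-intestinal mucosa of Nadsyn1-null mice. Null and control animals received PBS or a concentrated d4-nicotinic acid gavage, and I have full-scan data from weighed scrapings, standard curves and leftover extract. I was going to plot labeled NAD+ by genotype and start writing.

What stands out is that you put a large dose into gut that lacks the synthetase. Intestine is rich in BST1, and nicotinic acid riboside (NAR) can accumulate behind that block. BST1 can then transfer its ribose to resident nicotinamide, producing nicotinamide riboside (NR) and ultimately NAD+ while the deuterated ring stays behind. Your M+3 bar could be flat despite a strong response.

Make the main panel a stacked chart of absolute NAD+ per milligram, covering M+0 through M+4 after natural-abundance correction. For each genotype, report mean(gavaged with tracer) − mean(PBS), with confidence intervals, for the whole stack and its unlabeled and labeled portions. A reliably taller stack answers your thesis question even if none of the addition is labeled.

Use the spare extract for NAR, NR and nicotinamide isotopologues. Growth in M+0 alongside rising labeled NAR and unlabeled NR argues for exchange, while M+0 alone could reflect slower degradation. Labeled nicotinamide would warn you that exchange could also insert label. Describe BST1 as a candidate, since confirming it requires removing that enzyme too.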